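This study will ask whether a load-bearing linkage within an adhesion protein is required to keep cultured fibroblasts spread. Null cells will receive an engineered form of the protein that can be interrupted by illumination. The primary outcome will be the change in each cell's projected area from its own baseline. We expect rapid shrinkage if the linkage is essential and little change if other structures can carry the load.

The analysis depends chiefly on an interruption that actually releases the linkage. We will therefore use the noncovalent AsLOV2-Zdk2 pair with the V416L variant. In talin-1 divided after residue 447, this pair collapses many cells within tens of seconds of weak blue pulsing. PhoCl and PhoCl2c at that position produce no collapse after minutes of intense 405 nm exposure, so relying on them would risk a false finding of dispensability.

The protein will be divided where it tolerates insertions, giving N-terminal fragment–mCherry–AsLOV2(V416L) and Zdk2–YPet–C-terminal fragment. A construct will qualify for analysis when the coexpressed chains restore function to null cells in darkness and neither chain does so singly. For proteins other than talin-1 or desmoplakin II, qualification will also include showing that the pair holds in the dark and releases on illumination.

Images will be collected at 514 and 561 nm. Excitation at 488 nm is excluded because it promotes dissociation. After baseline recording, a defined region will receive repeated 458 nm pulses, initially at approximately 3.2 mW/cm² with four scan iterations.

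Control cells will carry light-insensitive AsLOV2, with the combined substitutions C450A, L514K, G528A, L531E and N538E, and will receive identical illumination. Any control response will require a lower dose for both groups.

Area at each time will be divided by baseline area. Both fluorescence signals will be normalized likewise, and all three measures will be compared with unlit regions and control cells. Separation of the colors will be scored as release. Persistent overlap will be scored as undetermined, because it does not exclude release. Where overlap accompanies a weak response, we will first try shorter pulse intervals that leave the control unaffected.

Shrinkage confined to the light-sensitive construct will show that the linkage is required. Because the outcome depends on split position and load, cells that remain spread will also be stressed mechanically during illumination. We will report the linkage as dispensable under the tested conditions only when function survives both confirmed release and that stress.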